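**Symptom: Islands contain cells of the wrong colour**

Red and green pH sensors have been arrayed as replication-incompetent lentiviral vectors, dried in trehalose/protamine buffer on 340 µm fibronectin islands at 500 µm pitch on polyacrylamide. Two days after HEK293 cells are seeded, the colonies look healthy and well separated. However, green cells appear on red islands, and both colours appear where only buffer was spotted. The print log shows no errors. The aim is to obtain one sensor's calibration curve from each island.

**Check first:** Find out whether the dish was rinsed before seeding or after the cells attached. Either step can increase cross-contamination, so washing more thoroughly may make things worse.

**Reason:** It is natural to imagine vector dissolving and diffusing through the medium, but it appears to remain mostly on the surface. Rinsing may dislodge it, or detach cells carrying it, and the next island is only 160 µm away.

**Remedy:** Start again and omit both rinses.

1. Lay out duplicate islands for every sensor, alternating the colours and including buffer-only controls.
2. Store the printed dishes on ice and seed on the day of printing. Frozen arrays transduce much less well.
3. Dispense cells gently onto the array just as it was printed, using complete medium and aiming for about 40% confluence.
4. Allow 30 motionless minutes at room temperature.
5. Place the dish at 37 °C and 5% CO₂ without swirling it or replacing the medium. Leave unattached cells alone, as the repellent background restricts growth to the islands.
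6. Record on day two or three, when medium exchange and perfusion are tolerated. Avoid day four, when cells have piled into easily detached mounds.

**Confirmation:** On the buffer-only islands, calculate contamination as the number of fluorescent cells divided by the total number of cells. Check also that cells sharing an island respond together to a pH step. A few cells will relocate anyway, so give less weight to pixels whose time course departs from their island's before averaging.

**If it persists:** Look for forceful pipetting, jolts during transfer and overgrowth. The rinse effect is a qualitative observation from a single laboratory, with no tested mechanism or known size. Compare rinsed and unrinsed dishes printed together before introducing any wash, and whenever you change the cells, buffer or substrate.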